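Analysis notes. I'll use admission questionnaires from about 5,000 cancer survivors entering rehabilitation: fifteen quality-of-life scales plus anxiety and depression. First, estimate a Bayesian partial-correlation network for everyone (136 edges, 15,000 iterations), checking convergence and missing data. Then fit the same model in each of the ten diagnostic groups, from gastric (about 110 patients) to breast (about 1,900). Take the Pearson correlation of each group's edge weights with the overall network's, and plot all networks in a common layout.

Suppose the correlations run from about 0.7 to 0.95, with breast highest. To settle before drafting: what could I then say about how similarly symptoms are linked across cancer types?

Each group is part of the pooled network it is compared with, so some correlation is built in. Could that produce the whole pattern? Breast supplies about 38% of the patients, so its value gets a substantial lift. Gastric supplies about 2% and barely moves the pooled edges. If the ten networks were unrelated, overlap alone would give correlations averaging roughly 0.3, high for breast but only around 0.1 to 0.2 for the smallest groups. A pooled network cannot correlate at 0.7 or more with ten unrelated networks at once. That floor requires real shared structure, so overlap does not change the main conclusion.

I could therefore say that the pattern of links is broadly similar across cancer types: pairs of scales that are strongly connected overall tend to be strongly connected within each diagnosis. The common-layout plots will show which edges make up that shared backbone.

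The order within the range carries much less meaning. Breast would be expected to come first because it has both the greatest weight and the most precise estimates. With 110 patients, each partial correlation has a standard error of roughly 0.1, as large as many of the edges themselves. A small group could therefore score near 0.7 even if its true network matched the overall one. I'll list sample sizes beside the correlations and won't rank diagnoses as more or less typical. The correlations describe the overall pattern, so any statement about a particular edge differing would rest on the posterior difference between groups.

For the draft, I'll write: "Among survivors entering rehabilitation, conditional associations between symptoms, functioning and distress were broadly similar across ten diagnostic groups, with edge weights correlating at about 0.70 to 0.95 with those of the overall network. Agreement was highest for breast cancer, the largest contributor to the sample."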